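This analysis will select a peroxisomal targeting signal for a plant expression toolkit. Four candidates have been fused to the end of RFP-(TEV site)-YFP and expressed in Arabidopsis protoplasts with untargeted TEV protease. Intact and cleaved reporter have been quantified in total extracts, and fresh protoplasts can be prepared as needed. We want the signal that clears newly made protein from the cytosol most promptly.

Selection will rest on where RFP accumulates, because cleavage before import strands it outside peroxisomes. Extracts can hide large differences, since TEV probably enters bound to reporter and cuts inside too.

At equal reporter and protease expression, confocal images will provide B, the background-subtracted ratio of mean RFP in YFP-marked peroxisomes to that in cytosol. The highest f = Bv/(Bv + 1 − v) wins, where v is the peroxisomal share of combined peroxisomal and cytosolic volume. The evidence comes from yeast, so an independent enzyme sequestration assay will check our ranking.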